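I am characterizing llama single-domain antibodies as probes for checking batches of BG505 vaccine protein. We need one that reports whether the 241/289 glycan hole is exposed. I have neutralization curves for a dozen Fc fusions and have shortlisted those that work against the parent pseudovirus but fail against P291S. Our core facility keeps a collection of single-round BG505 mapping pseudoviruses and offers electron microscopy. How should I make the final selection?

Your shortlist may contain probes for the wrong surface. P291S can abolish neutralization by C3/V4 antibodies as well as hole antibodies, so selection must rest on a wider pattern.

1. Request the parent and separate S241N, P291S and T465N knock-ins. Add individual glycan deletions at 339, 363 and 392, plus mutants at 357–360 and 396. If material is limited, keep all three knock-ins, 339 and 357–360.

2. Run them together. Include known hole antibodies, which should neutralize most C3/V4 mutants, and a broadly neutralizing antibody to reveal general sensitivity shifts.

3. Express retained activity as 100 × parent IC50 / mutant IC50. Flag anything below 50%, using a lower threshold if replicates differ nearly twofold.

4. Advance clones that lose activity against S241N while tolerating most C3/V4 changes. They remain candidates, because S241N also blocks some fusion-peptide antibodies.

5. Classify the others. Sensitivity at 357–360 or 396 alone means "C3-region." If glycans 339/392 also matter and S241N does not, favor guinea pig-type C3/V4, even with complete P291S escape. If T465N also matters and the other knock-ins largely do not, favor C3/465, remembering that T465N has not been shown to separate these sites. With no other loss, record "P291S-sensitive, epitope unresolved."

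6. Verify glycan dependence using separate mutants of the site's asparagine and its serine or threonine. Both should escape. Also check whether the candidate residues make a related resistant pseudovirus sensitive.

7. Compare negative-stain reconstructions of your finalists on trimer with reference Fab complexes. Run competition in both directions, preferably without Fc, but use it only as support, since antibodies here can compete without clashing.

Evidence for the P291S ambiguity is narrow, and its frequency in llamas is unknown. The panel may also miss some C3/V4 binders, so let the footprint settle your choice.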